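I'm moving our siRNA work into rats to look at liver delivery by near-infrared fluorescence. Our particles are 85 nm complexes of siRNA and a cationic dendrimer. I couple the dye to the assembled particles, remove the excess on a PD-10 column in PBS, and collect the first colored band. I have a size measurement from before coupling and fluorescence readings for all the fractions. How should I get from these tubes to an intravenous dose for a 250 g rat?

Run the combined band through a sterile 0.22 µm PVDF syringe filter first. The PBS column step can aggregate charge-bound particles to micron size, so injecting straight from those tubes could divert signal to the lungs.

Quantify what passes through against standards of your dyed particles, then inject 0.25 kg × dose per kilogram ÷ that concentration, if the volume is allowed. Plan on keeping about four fifths. That estimate may not transfer to dendrimers, so use a spare batch to check yield, bound siRNA and a single peak by light scattering.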